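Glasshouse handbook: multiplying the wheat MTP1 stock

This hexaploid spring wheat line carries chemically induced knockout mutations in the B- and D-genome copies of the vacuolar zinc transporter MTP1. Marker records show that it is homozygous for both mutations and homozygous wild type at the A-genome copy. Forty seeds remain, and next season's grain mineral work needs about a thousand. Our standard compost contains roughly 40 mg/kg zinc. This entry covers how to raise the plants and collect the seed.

1. Check which copies still work, because this decides the growing medium. When hexaploid wheat has no functional MTP1, its stem nodes stop holding back surplus zinc, and even plain compost can poison both anthers and carpels. Such plants need their roots washed as seedlings and a move to sand and perlite, with only 0.005 µM zinc in the feed. This stock has two working A-genome alleles, and one functional allele is enough for fertility in compost. Follow the normal routine.

2. Sow twenty seeds in standard compost and store the others somewhere cool and dry. Twenty plants should comfortably meet the target, and the reserve protects the line against a glasshouse failure.

3. Label each pot and run the usual markers on a leaf sample. This catches packet mix-ups before they are multiplied. The line is homozygous at all three loci, so its selfed offspring will keep the same MTP1 genotype.

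4. Pot on into the same compost with the root plug intact. The zinc carried in the plug poses no threat to this line, and washing would disturb the roots for no benefit.

5. Water and feed as for other spring wheat, with a few wild-type plants on the same bench. These help you recognise general problems such as heat or drought. Do not restrict zinc, since that would only lower the reserves in the seed.

6. Bag the ears before flowering. Wheat mostly pollinates itself, but bags keep stray pollen from reaching a genetic stock.

7. Inspect the ears during grain filling. Expect seed set similar to that of the wild type. If both are poor, look first at temperature, watering and pests.

8. Harvest when ripe, then dry and thresh each plant separately. Record the genotype and compost batch on every packet so that later mineral measurements can be traced to their source.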